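Weak signal from transfer RNA captured and digested on beads might suggest that too few beads were used. In a small digest, however, surplus beads can themselves lower the signal, possibly by obstructing digestion or trapping product. A helpful step can become harmful beyond its optimum.

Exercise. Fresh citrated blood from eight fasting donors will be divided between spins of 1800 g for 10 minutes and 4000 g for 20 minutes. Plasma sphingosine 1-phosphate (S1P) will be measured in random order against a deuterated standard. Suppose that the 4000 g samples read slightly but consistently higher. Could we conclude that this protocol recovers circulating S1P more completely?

Solution. That conclusion assumes that the strongest treatment performs best, although excess treatment can introduce errors of its own. Spinning clears S1P-rich platelets much as beads collect RNA, usefully up to a point. Here, though, overshooting can add signal, so an artefact would be credited as better recovery.

Spinning citrated blood at 2000 g or more for 20 minutes can raise S1P slightly, possibly by release from tightly packed erythrocytes. The supposed result fits that explanation without proving it. Findings differ between laboratories, so repeat the pairing with platelet counts. If 1800 g for 10 minutes removes most platelets, its lower reading is expected, and it should become the fixed setting. If many remain, re-spin the separated plasma at 15,000 g for 10 minutes before freezing.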